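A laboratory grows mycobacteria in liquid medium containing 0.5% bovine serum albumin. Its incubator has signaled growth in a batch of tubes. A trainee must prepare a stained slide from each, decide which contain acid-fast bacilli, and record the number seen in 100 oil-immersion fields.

Question 1. Most people would dry a drop, heat-fix it and stain it. Why does that fall short?

Answer. Heated albumin anchors broth smears weakly, so much of the material detaches during staining. Counts come out low, and some tubes containing mycobacteria are called negative.

Question 2. What should the trainee do differently?

Answer. She should use UV-C to make the existing albumin bind the smear. She dries 30–50 µL in a 1 cm circle and heats it for 2 hours at 65°C. Before staining, she exposes the uncovered smear to about 2.1 J/cm², which takes 10 minutes in a 3.5 mW/cm² crosslinker. A closed cabinet's germicidal lamp needs 4 hours or more. She should not assume either treatment kills the cells.

Question 3. How can she tell that it worked?

Answer. She should count bacilli on coded, irradiated slides and on shielded partners from the same tube. Haze shows only that the film stayed, since sterile medium leaves it too. She should also inspect the rods' color, because UV can reduce acid-fast staining.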